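A bacterial culture making the pigment pyomelanin can be deep brown yet contain almost none of its precursor. That compound peaks as colour first appears, then disappears, probably by oxidation. Analysing the darkest flask can therefore suggest the wrong pathway.

Likewise, mice that sicken days after a dose may have normal blood markers of heart injury. The markers rose and fell while they looked well, probably because leakage subsided and clearance continued. In both cases, evidence expires during the wait.

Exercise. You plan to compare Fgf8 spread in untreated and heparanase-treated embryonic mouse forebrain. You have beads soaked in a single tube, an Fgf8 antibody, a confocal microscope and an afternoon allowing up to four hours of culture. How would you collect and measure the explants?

Solution. Implanting a bead also starts a process whose early products may not last. The gradient corresponds to the precursor or marker, and the four-hour explant to the brown flask or sick mouse. Using it alone would understate initial spread. Here, however, timing is only half the remedy, because the source itself changes.

In treated forebrain, bead Fgf8 roughly halves by four hours, possibly through faster release or reduced stability, while control beads hold steady. The treated gradient goes from above control at one hour to barely detectable.

Fix both groups in parallel at one, two and four hours. Measure just inside each bead's outer edge, measure tissue separately in 10 µm rings, and subtract blank-bead backgrounds. Base the tissue comparison on times when the beads agree.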